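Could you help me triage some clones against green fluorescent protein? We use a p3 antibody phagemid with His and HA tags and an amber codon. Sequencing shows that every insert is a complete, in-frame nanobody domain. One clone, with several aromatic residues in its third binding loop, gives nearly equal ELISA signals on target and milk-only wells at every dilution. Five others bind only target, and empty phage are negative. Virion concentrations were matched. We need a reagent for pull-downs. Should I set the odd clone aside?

Signal in a blocker-only well arises when something on the virion holds on to blocker or plastic through the washes. With a short hydrophobic peptide as the insert, that can be the peptide acting together with the vector's long tagged linker. Empty phage cannot exclude this, so such peptides deserve a retest on about three alanines.

Your inserts are complete antibody domains, which is what this vector was built to display. The aromatic loop is held within a domain, so you have no short peptide attached directly to the tags and no reason to rebuild the linker. Yes, set that clone aside as a probable nonspecific binder.

1. If you want to exclude a bad preparation, repeat its ELISA once from a fresh colony, adding a second blocker and an unrelated protein.
2. Keep the present vector and express the five selective clones as soluble nanobodies.
3. Confirm target binding without phage, and check for aggregation by size-exclusion chromatography.
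4. Try the best on your pull-down beads, using lysates with and without the fluorescent protein, and choose by recovery and purity.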